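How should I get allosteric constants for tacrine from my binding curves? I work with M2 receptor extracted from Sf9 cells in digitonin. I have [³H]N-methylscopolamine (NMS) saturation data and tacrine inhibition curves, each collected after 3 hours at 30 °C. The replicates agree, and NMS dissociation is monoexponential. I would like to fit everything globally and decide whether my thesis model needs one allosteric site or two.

You need longer incubations before either equilibrium model is meaningful. Without tacrine, NMS binding in your system passes through a peak at around 20 minutes and descends to a plateau spanning 9 to 21 hours. It needs about 15 hours. The likely explanation is a slow conversion of sites to lower affinity, which monoexponential dissociation and the five-half-life rule do not reveal. Your fit would absorb the excess binding into its constants.

1. Record specific binding of NMS alone at roughly 2, 10, and 50 nM, bracketing the expected Kd of 10 nM. Collect closely spaced points for an hour, followed by points at 3, 6, 9, 15, and 21 hours.

2. Describe each trace with B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t), fitting the plateau P freely along with the amplitude A and both rates. Beyond the peak, binding is too high by a fraction of about (A/P)·exp(−k_slow·t).

3. Inspect the late points before blaming denaturation. Leveling off above zero supports redistribution, whereas ongoing loss points to inactivation.

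4. Select an incubation at which all three traces are flat.

5. Measure a new saturation curve at that time and confirm that it passes through the kinetic endpoints. Because an unstable subpopulation could also leave a plateau, address any doubt by testing whether saturating NMS added late recovers the binding.

6. Validate again with tacrine, starting at 21 hours. It can conceal the overshoot while slowing equilibration, and its weaker apparent inhibition constant can be about an order of magnitude too low at 3 hours. Add the ligands together in one set and sequentially in another, and require the curves to converge.

Then compare your models using the new data. Do not take the overshoot itself as proof of interacting sites, since cooperativity within oligomers remains a plausible but unproven cause.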